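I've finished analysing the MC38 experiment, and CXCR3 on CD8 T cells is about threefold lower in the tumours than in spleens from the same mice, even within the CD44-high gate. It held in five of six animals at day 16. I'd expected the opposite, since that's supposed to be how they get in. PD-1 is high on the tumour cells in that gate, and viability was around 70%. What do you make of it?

I think the result is plausible, and it doesn't contradict CXCR3 getting them in. My best bet is ligand-driven internalization. MC38 tumours can be rich in CXCL9 and CXCL10, so cells that have used the receptor to arrive may show less of it on their surface. Five of six paired animals is a pattern worth following up.

The thing to exclude first is digestion, if the tumours had enzymes at 37°C and the spleens were simply mashed. Split a spleen and put half through the full tumour protocol. Better still, also add congenic or dye-labelled splenocytes to the tumour mince, which captures the effect of chemokines released during processing. If enzyme alone lowers CXCR3, shorten the digest or dissociate mechanically in the cold. If only the spiked cells lose it, some of the loss is happening in your tube.

The other likely contributor is true downregulation. Chronically stimulated CD8 cells tend to lose CXCR3 as they differentiate, and TGF-beta can suppress it, which fits high PD-1 at day 16. Your splenic CD44-high gate is also mostly memory-like cells that are naturally CXCR3-bright, so the populations aren't equivalent. In your existing files, check whether CXCR3 falls as PD-1 rises within each tumour. Viability of 70% is ordinary for this tissue and unlikely to explain a threefold difference if dead cells were gated out.

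To separate the two biological explanations, enrich the T cells, rest them in fresh medium for one to two hours at 37°C, and restain alongside identically treated spleen. Recovery favours internalization, though resting also releases bound chemokine, which can hide a receptor from its antibody. That masking is uncertain even for CCR7 and may not apply to your CXCR3 clone, so check by loading splenocytes with CXCL9 or CXCL10 on ice and staining cold. If the signal drops, compare tumour and spleen with and without a brief, cold acid wash to strip ligand. No recovery after resting is less decisive because internalized CXCR3 can be degraded, so the fallback is Cxcr3 qPCR on sorted cells. Next time, add TIM-3, Slamf6 and the draining node.

For now, I'd report it as lower surface CXCR3 staining. To test entry itself, co-transfer activated wild-type and CXCR3-deficient CD8 cells and compare their ratio in tumour and spleen about a day later.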